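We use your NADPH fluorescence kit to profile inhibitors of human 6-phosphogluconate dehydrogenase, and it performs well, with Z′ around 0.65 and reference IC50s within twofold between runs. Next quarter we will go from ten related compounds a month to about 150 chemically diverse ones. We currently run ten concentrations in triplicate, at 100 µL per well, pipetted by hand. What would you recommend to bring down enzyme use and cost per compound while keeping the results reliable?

We recommend moving to 20 µL in 384-well plates and running full curves only on compounds that pass a short screen. Your current design would need 4,500 wells and 450 mL of reaction mix a month. If 20% of compounds advance, this plan needs 1,200 wells and 24 mL before controls, repeats and dead volume, compared with the 30 mL you use today.

1. Validate the smaller volume first. Use black, low-volume, nonbinding plates with your current reagent concentrations, then spin and seal them. Look for Z′ above 0.5 and reference IC50s within your usual twofold on three separate days.

2. Titrate the enzyme down. Try a half and a quarter of the present concentration with a longer read, keeping rates linear and conversion below about 10%.

3. Screen at 3 and 30 µM in duplicate. Advance anything giving about 40% inhibition at the higher dose, plus a few negatives initially to check the cutoff.

4. Run hits at ten threefold dilutions in duplicate. Repeating important compounds on another day tells you more than a third replicate. Keep 16 vehicle wells, 16 no-enzyme wells and a reference curve on each plate, with matched DMSO.

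5. Check for interference, which your current Z′ cannot predict for diverse compounds. Read kinetically, and test hits without enzyme, both alone and with NADPH, to reveal fluorescence or signal loss. Including 0.01% Triton X-100, if tolerated, reduces inhibition by aggregates.

A 16-channel electronic pipette is the most useful purchase, and two 10 µL additions are manageable by hand. Preparing dilutions in a plate with the same layout prevents many transfer errors.

If your reader or pipetting makes 384 wells awkward, half-area 96-well plates at 40–50 µL still halve the consumption per well. If most compounds are expected to be active, skip the screen and run eight-point curves in single wells, repeating those you want to pursue.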